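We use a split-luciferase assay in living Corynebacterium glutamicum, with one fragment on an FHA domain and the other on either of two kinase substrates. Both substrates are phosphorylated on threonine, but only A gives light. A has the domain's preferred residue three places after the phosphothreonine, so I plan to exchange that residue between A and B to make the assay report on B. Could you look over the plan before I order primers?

After that exchange, A may still glow and B stay dark. With whole proteins, the domain may also grip a surface outside the phosphopeptide, which your edit leaves behind. A could also supply most of the accessible phosphothreonine.

First replace each phosphorylated threonine with alanine, checking luminescence and cell shape. Keep the swap as a diagnostic, and confirm that both products remain phosphorylated.

Put most of your effort into finding a second contact. Model the domain against each whole phosphorylated protein, and compare interfaces and predicted aligned errors, since both may dock confidently. Mutate a contact unique to A in the substrate, in the domain, and in both. Reduced light from either side supports the contact, provided phosphorylation, fusion abundance and solubility are unchanged.

Also try FHA domains with different peptide preferences. If all favor A, suspect phosphosite availability.

You could then transfer the surface and motif to B in cells lacking A's site, requiring any signal to depend on the kinase and B's threonine. That strategy is unproven, and evidence for either explanation is thin, so test before committing the assay to it.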